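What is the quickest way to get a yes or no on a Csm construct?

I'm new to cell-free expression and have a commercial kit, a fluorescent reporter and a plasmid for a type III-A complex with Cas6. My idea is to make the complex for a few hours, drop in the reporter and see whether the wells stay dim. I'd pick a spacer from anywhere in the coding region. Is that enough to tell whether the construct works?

That shortcut could give you a "no" for a construct that works. Making the complex beforehand boosts silencing by Cascade, but with Csm it can remove the effect altogether. **Start every plasmid at the same moment.**

Position may matter too. Pick several spacers matching the antisense of the early transcript, because an active complex can appear idle at a late site. Skip targets with flanks complementary to the crRNA's repeat tag.

Use 1 nM Csm plasmid and 0.5 nM reporter, along with any polymerase plasmid and inducer, and measure from the outset for 16 hours at 29°C. Alongside, run a nontargeting guide, a template-strand guide and bare mix as a blank. Your endpoint readout is (targeting − blank)/(nontargeting − blank). Look for targeting values below one and a template-strand value near one, using Welch's t-test on three independent experiments.

Bright wells still leave the matter unsettled, so try different early sites. This advice is only thinly tested, and distant systems may differ. You can check yours by trying a successful spacer with both timings, each against a matching nontargeting reaction.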